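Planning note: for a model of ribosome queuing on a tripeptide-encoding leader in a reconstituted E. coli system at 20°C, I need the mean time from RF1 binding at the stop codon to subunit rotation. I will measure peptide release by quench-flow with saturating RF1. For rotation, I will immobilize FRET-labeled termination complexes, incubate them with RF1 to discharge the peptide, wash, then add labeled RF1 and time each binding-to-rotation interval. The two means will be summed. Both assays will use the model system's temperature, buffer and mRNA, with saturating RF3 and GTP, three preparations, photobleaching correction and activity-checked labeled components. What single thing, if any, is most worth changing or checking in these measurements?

We want the interval on a ribosome that still carries its tripeptide when RF1 arrives. Matched temperature, buffer and mRNA make the assays chemically comparable, saturating RF1 makes the binding wait in quench-flow small, and bleaching and label activity are covered. Means also add without any assumption of exponential or independent steps, provided the second interval starts exactly where the first ends.

So let's see where the first ends. RF1 has recognized the stop codon, opened into the peptidyl transferase center and hydrolyzed the ester bond. It is still seated on the ribosome, and saturating RF3 may already have engaged. If RF3 sometimes drives rotation before hydrolysis, our two events aren't even strictly sequential.

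In the rotation assay, we pass through that state unobserved during the preincubation. The peptide leaves, and the original RF1 must leave too before a labeled one can bind. We now have a deacylated P-site tRNA and an empty A site, so the ribosome can rotate spontaneously, which RF3 and GTP encourage. Labeled RF1 must then capture or restore the nonrotated state and seat itself again. We would count seating twice, lose any head start RF3 gained before hydrolysis, and perhaps score rotations during encounters in which RF1 never seated. These errors might be small if hydrolysis dominates the total, but we have no rates establishing that, and three preparations would all share the bias.

The sum therefore risks describing RF1 rebinding more than the first termination event that holds up our queue, and the change worth making is to drop the predischarge and wash. We should deliver labeled RF1 with RF3 and GTP to immobilized complexes that still carry peptide, recording from before delivery and timing the first productive binding through to rotation. That interval is our model input directly, so we keep quench-flow as a comparison and do not add its mean.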